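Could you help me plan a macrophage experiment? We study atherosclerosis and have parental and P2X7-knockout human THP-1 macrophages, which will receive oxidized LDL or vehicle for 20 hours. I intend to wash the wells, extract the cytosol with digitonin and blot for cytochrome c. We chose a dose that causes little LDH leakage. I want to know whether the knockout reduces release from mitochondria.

Your lines differ in P2X7, which may affect how much released cytochrome c stays inside them. Microglia appear to load it into microvesicles in a P2X7-dependent way, even with little LDH leakage. If your parental cells do likewise, their cytosol could hide or reverse the knockout's apparent protection. The evidence is thin, so check this in your macrophages.

1. Keep all media. Spin at 800 × g for 10 minutes at 4°C, and return pelleted cells to the harvest.
2. Collect vesicles from the supernatant at 10,000 × g for about 30 minutes.
3. Fractionate with digitonin titrated for each line, and blot known cell equivalents of mitochondria, cytosol and vesicles.
4. Divide mitochondrial cytochrome c by a stable marker, such as VDAC, to obtain m.
5. Calculate each line's loss as 100 × (1 − m_treated/m_vehicle). Report the difference with a confidence interval across independent experiments.

Probe the vesicle pellet for mitochondrial contamination. If cytosolic and vesicular gains fall short of the loss, assay the leftover medium and call your result net depletion.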